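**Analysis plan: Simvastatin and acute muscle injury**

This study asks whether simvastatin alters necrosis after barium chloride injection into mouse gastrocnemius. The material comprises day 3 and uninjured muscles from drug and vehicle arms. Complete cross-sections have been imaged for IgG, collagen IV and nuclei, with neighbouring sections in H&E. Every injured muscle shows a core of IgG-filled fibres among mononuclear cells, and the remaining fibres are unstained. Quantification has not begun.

**Choice of endpoint.** IgG positivity will define necrosis. A treatment that weakens the sarcolemma could undermine this definition by allowing IgG into surviving fibres, which would appear as stained but otherwise normal profiles away from infiltrating cells. Here, staining stops at the infiltrated core in both arms. Conventional counting is therefore adequate, and neither an extra scoring category nor a later cohort is required.

**Measurement.** An analyst unaware of allocation will segment fibres on collagen IV and apply an IgG cutoff derived from the uninjured muscles of the corresponding arm. Folds and tears will be excluded by the same rules throughout. Percentage necrosis will equal the number of positive fibres divided by the total number of fibres, multiplied by 100.

**Comparison.** The mouse will be the experimental unit. We will report the difference between arm means with its 95% confidence interval. Secondary outcomes will be core area and necrotic fibres per unit of that area. Any rise in density will be interpreted as compatible with either greater death or slower removal of debris.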